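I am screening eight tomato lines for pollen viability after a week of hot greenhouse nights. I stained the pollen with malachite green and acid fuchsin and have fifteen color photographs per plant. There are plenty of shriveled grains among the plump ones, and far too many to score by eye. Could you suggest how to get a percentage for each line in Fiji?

With this stain, the red channel shows every grain, while the green channel shows cytoplasm, whether or not it lies inside a grain. In some grapevine cultivars, viable pollen bears little stained blobs that add to the green count alone. Tomato needs its own validation, so begin by looking for them in each line.

Split the channels, threshold each, then dilate, fill holes, erode and run a watershed. Measure some shriveled grains, viable grains and any blobs that you have identified by eye.

The choice that matters most is a separate minimum area for each channel. Red must retain the smallest shriveled grains. Green should cut just beneath the smallest viable grains in your smallest-grained line. Reusing the red value in green could make a blob-prone line look heat tolerant.

Sum about 1,000 grains per plant and calculate 100 × green count / red count. Check outlines and hand counts within each line, and score manually wherever blobs are as large as viable grains. Whether the pollen germinates requires a separate test.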